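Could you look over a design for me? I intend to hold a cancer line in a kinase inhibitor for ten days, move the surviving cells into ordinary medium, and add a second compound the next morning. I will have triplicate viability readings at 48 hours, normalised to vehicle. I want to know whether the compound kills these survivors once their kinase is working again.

A kinase can stay quiet after its inhibitor leaves the medium. ALK1903 lung cancer persisters still have little phospho-ALK after a day without alectinib, and regain it by around two weeks.

Your design therefore needs a direct measurement. Seed additional vehicle wells, harvest them at dosing, and blot your kinase's phosphorylated and total forms alongside untreated parental cells and survivors maintained on inhibitor. If phosphorylation is close to parental, interpret the killing as planned. Otherwise, blot at 48 hours too, and state that the medium was inhibitor-free but target phosphorylation was still low at dosing.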